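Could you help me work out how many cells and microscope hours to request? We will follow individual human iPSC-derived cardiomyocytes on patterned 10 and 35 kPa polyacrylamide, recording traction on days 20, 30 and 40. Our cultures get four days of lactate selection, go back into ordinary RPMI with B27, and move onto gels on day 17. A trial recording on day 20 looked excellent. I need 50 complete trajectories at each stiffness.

First, drop the return to glucose, because your budget depends on survival. Glucose-fed cells can impress on day 20 yet fade and die earlier, particularly at 35 kPa.

Stay in glucose-free RPMI 1640 with glutamine, insulin-containing B27 and 4 mM sodium DL-lactate through day 40. At replating, include 5 µM Y-27632 and 5% KnockOut Serum Replacement for 24 hours only. Feed every other day.

Then divide your target by expected retention. Even in lactate, plan on only about a third remaining measurable on soft gels, so save roughly 150 positions at 10 kPa. Stiff gels will need more, with the number set by a pilot. For microscope hours, multiply the cells expected at each visit by your time per recording.

This advice rests on limited evidence, and experience varies between labs. Include both media and both stiffnesses in that pilot, and run it to day 40. Verify capture at 1 Hz, and examine retention beside each cell's force relative to day 20 before committing to the booking.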